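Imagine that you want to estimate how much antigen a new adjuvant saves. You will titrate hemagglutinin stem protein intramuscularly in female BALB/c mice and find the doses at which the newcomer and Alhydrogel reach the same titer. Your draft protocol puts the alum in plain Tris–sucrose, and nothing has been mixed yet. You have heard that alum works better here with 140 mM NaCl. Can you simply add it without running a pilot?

Yes, you can. With this protein, this gel and these mice, adding 140 mM NaCl raises titers and improves protection. The pH is 8 either way, and over 90% of the antigen is bound either way, so a binding assay would never warn you. Perhaps the particles aggregate helpfully, or perhaps it is the nearly isotonic injection that counts, but the same addition takes care of both.

Now think about your estimate. Dose sparing is the antigen dose needed with alum divided by the dose needed with the newcomer for the same response. Weaken the alum and you enlarge the numerator. Without salt, even roughly ten times a normally protective dose can be inadequate, so you could credit the new adjuvant with a large saving that ordinary salt would have delivered.

You will still measure adsorption in the finished mixture, and your titration will itself measure potency. So amend the protocol to final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl, count the gel's volume, and skip the pilot.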